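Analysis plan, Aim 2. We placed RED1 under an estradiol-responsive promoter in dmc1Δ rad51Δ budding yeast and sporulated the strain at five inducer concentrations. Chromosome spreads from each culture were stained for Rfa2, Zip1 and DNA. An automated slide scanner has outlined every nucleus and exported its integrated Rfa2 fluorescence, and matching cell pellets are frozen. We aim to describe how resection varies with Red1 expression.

The scanner totals will not serve as the endpoint. They include RPA clumps in DAPI-poor regions, which form without resection and become commoner as Red1 falls, so they could mimic a dose response.

At each dose we will add rad50S cells, whose breaks remain unresected, and use their images to fix area and DAPI cutoffs for clumps. Keeping every Zip1-positive nucleus, we will report clump frequency separately from background-subtracted foci and tracks on chromatin. Because this masking is unvalidated, conclusions about tract length will rest on hotspot Southern blots of the pellets.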